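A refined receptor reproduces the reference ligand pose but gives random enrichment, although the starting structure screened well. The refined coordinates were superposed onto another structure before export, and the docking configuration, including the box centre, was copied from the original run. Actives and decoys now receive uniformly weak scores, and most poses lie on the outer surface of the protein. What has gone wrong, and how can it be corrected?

The docking box is almost certainly in the wrong place. Superposition moved the receptor into a new coordinate frame while the box centre stayed in the old one, so the search now covers mostly surface and solvent. The reference ligand probably passed because that test used a box centred on the ligand, or only local minimization.

To confirm this, display the box over the exact receptor file used for screening. Then correct it as follows:

- Recentre the box on the reference ligand in the new frame, or superpose the refined receptor back onto the starting structure and keep the original centre.
- Allow about 5 Å around the ligand on each side, typically giving edges of 20 to 25 Å. Rotation can make a tight rectangular box unsuitable.
- Regenerate any grids and positional constraints.
- Redock the reference from a fresh conformer using the actual screening configuration, aiming for an RMSD below 2 Å. Try about 20 actives before repeating the full benchmark.

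If the box already covers the pocket, look for a ligand or waters left inside after refinement, which would also force poses outside. If poses return to the pocket but enrichment stays poor, refinement may have fitted the site too closely to one ligand, which can happen even with a correct reference pose. In that case, benchmark a few other refined models with different ligand contacts, and screen with the starting structure unless one beats it.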